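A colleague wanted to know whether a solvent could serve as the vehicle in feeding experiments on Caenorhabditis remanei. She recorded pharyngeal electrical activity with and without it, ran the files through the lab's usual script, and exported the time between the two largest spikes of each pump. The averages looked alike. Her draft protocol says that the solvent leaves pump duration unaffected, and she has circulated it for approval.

The draft claims more than the script measured. Those spikes are E, at contraction onset, and R, at corpus repolarization. A solvent that kept the terminal bulb contracted longer could leave their spacing intact. The L-type antagonist nemadipine-A can behave this way in paced wild-type C. elegans, where its lengthening of pumps shows up once the bulb is included.

Before approval, she should rescore coded files for r, the bulb's repolarization spike. It is a small, repeating deflection that follows R and points the same way. She should look all the way to the next pump, because a narrow window would exclude the very delays that matter. Full duration is t(r) − t(E), summarized per worm and compared with a two-sided test. Pumps without a clear r get a missing value, and each group's scorable fraction belongs in the report.

Evidence across laboratories is mixed and may not carry over to C. remanei, so she should also film grinder travel from onset to maximum. For now, she can say only that E-to-R looked similar.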